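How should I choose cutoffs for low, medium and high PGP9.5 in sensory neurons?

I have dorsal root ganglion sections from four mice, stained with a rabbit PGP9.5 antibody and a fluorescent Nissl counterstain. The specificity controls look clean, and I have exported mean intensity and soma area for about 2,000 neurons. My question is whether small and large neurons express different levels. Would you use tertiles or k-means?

Best answer: Either will sort cells by brightness, so first find out whether that order survives a change of antibody. Equally specific antibodies can disagree about which neurons are bright, possibly through epitope masking that varies with cell type. No cutoff repairs that. Evidence for this is limited and mostly qualitative, so your reagent may be fine, but you can check.

Double-label sections from each mouse with your rabbit antibody and a chicken one, ideally recognizing a different epitope. Optimize dilutions, run each alone to spot competition, and reverse the dyes. Take background-corrected means, R and C, within Nissl outlines.

For convincingly stained neurons, plot log2(R/median R) − log2(C/median C) against soma area, using per-field medians and mice as replicates. You hope for a flat trend. A one-unit change from small to large neurons is a twofold discrepancy.

Now make tertiles for each antibody and tabulate which cells switch. Believe a size effect that appears in the same direction with both and clearly exceeds their discrepancy. Failing that, call it a labeling difference and seek antibody-free protein measurements.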